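How do you know that what you switched off has stopped? Azide at preservative strength is used to pause Salmonella biofilms, but leaves them metabolically active, perhaps through biofilm tolerance. Dispersal that depends on working cells can then appear to happen without their help.

Asking volunteers to stop aiming in a reaching task is similarly unreliable. Some conscious correction probably carries over, and gets credited to unconscious learning. In both cases, applying a restraint has been accepted as proof that it held.

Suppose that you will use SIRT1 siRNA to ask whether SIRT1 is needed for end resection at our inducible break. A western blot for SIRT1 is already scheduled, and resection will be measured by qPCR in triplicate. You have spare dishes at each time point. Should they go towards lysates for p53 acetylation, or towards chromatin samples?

Here the restraint is siRNA, and it must hold at one site, which a small surviving pool can probably supply. Resection could then look independent of SIRT1 even if it isn't. Acetyl-p53 would give false comfort, because it can rise, and total SIRT1 plummet, while recruitment to the break is merely lessened or late. Choose chromatin.

1. Harvest knockdown and non-targeting cultures before induction, at its end, and 4, 16 and 24 hours afterwards.
2. Run ChIP beside the cut for SIRT1, H4K16ac, total histone and IgG.
3. Require near-background SIRT1 and sustained acetylation before interpreting unchanged resection.
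4. If SIRT1 still arrives, repeat the experiment and these checks with a knockout or degron.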